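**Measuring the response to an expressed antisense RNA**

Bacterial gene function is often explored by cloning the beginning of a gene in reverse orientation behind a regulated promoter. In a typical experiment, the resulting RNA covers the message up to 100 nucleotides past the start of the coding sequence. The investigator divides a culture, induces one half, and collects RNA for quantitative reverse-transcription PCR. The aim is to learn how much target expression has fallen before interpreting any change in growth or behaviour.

A PCR assay reports only on the stretch it copies. Antisense pairing can deplete that part of a transcript to which it binds while sparing the rest, so downstream assays, however many agree, can give a false negative. An assay confined to the binding region is also misleading, because the antisense and its plasmid serve as templates.

**The primary amplicon should therefore bridge the end of the targeted region.** Position its forward primer around +10 to +30 and its reverse primer around +160 to +200. Amplification then depends on RNA continuity through most of the binding site, and on a primer site absent from the construct.

Complete the experiment as follows.

1. Include secondary amplicons at roughly +250 to +370 and in every subsequent gene of the operon.
2. Monitor the antisense with one insert primer and one primer in transcribed vector sequence.
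3. Harvest both soon after induction and later, as repression may weaken with time.
4. Digest contaminating DNA and reverse-transcribe with random primers. The same cDNA serves throughout.
5. Compute ΔΔCt = (target Ct − reference Ct) induced − (target Ct − reference Ct) uninduced. Present the surviving fraction, 2^(−ΔΔCt), for each amplicon individually.
6. Verify that the bridging assay yields negligible product from chromosome-free plasmid and does not respond to inducer in an empty-vector strain.
7. Test whether abundant antisense suppresses detection. Reverse-transcribe a 1:1 blend of induced and uninduced RNA, and expect the average of their linear quantities, not of their Ct values.

Loss of the bridging signal alone indicates a local effect. Loss extending into later genes means those genes may influence the phenotype. Unchanged signals despite antisense production call for a protein or activity assay, because translation can be inhibited without RNA decay.

Evidence for position dependence is slender and inconsistent across laboratories, and it does not directly demonstrate cleavage or protein loss. Some bacteria, including *E. coli*, may clear the entire transcript. Compare bridging and downstream results in each new system to learn which pattern holds.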